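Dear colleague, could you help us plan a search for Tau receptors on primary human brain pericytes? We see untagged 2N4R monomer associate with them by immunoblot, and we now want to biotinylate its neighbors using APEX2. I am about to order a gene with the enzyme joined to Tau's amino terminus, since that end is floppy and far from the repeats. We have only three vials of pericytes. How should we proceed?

Add a construct with APEX2 on Tau's carboxyl terminus to your order, and treat it as your main probe. The floppy amino end appears to help Tau attach to membranes. A large enzyme there can wipe out binding without any change to the repeats, so you could spend all three vials collecting background.

Next, purify both fusions and the enzyme alone, and compare them on a neuroblastoma line. Use 100, 200 and 400 nM of each for 30 minutes at 4 °C, omitting serum. Wash cold, blot beside the starting material, and deduct the enzyme-only signal at each concentration. Take forward whichever fusion shows increasing net binding. If neither does, check that this line binds your untagged monomer. Please keep this comparison, because support for the placement effect is slim beyond one cell line, and masking is only the probable mechanism.

Then thaw the pericytes, label with biotin-phenol and peroxide, and look for enrichment relative to enzyme alone. Follow up with co-immunoprecipitation using untagged Tau, purified ectodomain binding, and uptake after knockdown.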